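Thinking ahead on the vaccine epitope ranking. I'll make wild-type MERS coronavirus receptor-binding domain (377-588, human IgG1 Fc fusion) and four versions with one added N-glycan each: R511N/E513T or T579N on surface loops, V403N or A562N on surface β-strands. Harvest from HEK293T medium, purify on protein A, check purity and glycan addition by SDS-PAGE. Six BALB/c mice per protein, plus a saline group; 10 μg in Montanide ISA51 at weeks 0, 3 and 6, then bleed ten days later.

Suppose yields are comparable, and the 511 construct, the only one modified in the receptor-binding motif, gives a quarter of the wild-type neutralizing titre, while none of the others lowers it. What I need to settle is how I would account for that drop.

Start with the protein leaving the cell. The new glycan or substitutions could disturb folding, and protein A would still collect it through the Fc, while SDS-PAGE would reveal little about conformation. To explain a fourfold drop, though, much of the preparation would have to lose its neutralizing epitopes. Badly folded protein tends to be retained and degraded before secretion, so comparable yields argue against that. You are also modifying an exposed loop on a disulfide-stabilized domain, where a local change is much likelier than general unfolding.

Some molecules could escape glycosylation and travel through purification with the rest. Your gel shift should reveal a large unmodified fraction, and such molecules would tend to weaken the masking effect. All five proteins then share the same Fc, dose, emulsion and schedule, so there is little reason for selective loss of the 511 construct. In the mouse, B cells that would recognize the native 511 patch are obstructed, while antibodies to the rest of the domain and to Fc still develop. The neutralization assay leaves most of those uncounted and favours antibodies that block DPP4 binding.

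I would attribute the drop to masking or local alteration of an important neutralizing epitope around 511-513, so that the mice make fewer receptor-blocking antibodies. The other three constructs show that adding a glycan does not in itself lower the titre. Rank this patch highest of the four and keep it exposed in the vaccine. Retained binding by a conformational antibody to a distant site would confirm the fold, and the effect belongs to the glycan's whole footprint rather than to those two residues alone.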